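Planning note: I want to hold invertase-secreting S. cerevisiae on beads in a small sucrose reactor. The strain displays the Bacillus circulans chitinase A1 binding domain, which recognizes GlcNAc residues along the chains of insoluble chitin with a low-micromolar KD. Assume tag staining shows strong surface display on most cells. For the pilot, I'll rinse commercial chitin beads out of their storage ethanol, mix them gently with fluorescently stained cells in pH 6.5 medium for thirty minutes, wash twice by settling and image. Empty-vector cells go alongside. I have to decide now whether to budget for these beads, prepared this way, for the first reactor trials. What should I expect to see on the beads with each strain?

The cells display plenty of a domain that binds insoluble chitin, and the washes involve only settling. A low-micromolar affinity would be marginal for one tether, but a yeast cell resting against a bead should form many, which are unlikely to release together.

This domain is usually paired with these beads to capture proteins from bacterial lysates, where the bead is the only chitin available. Yeast has chitin in its own wall. The domain could therefore be occupied before it meets a bead, and tag staining would look just as bright.

How much of that chitin can it reach? Chitin is a small fraction of the wall, concentrated at bud necks and scars, with the remainder largely beneath the outer mannoproteins. An anchored domain cannot roam in search of it, and one accessible to antibodies probably faces outward. I expect some occupied sites near scars and perhaps some bridging between cells, but most of the surface should remain available.

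The preparation gives me little concern. Rinsing removes the ethanol, pH 6.5 suits binding, and neither sucrose nor its hydrolysis products should compete with a chitin surface. Thirty minutes of gentle mixing should provide ample collisions. The cells are too large to enter the bead matrix, so attachment will be external.

Empty-vector yeast could lodge in crevices or settle alongside the beads, but single cells sink much more slowly, so two washes should remove most. Clumps would sink faster and could be mistaken for bound cells.

I would budget for these beads, prepared as described. I expect displaying cells to form an obvious, probably patchy coat, with only scattered empty-vector cells on the control beads. My one addition would be a bead-free tube of displaying cells taken through the same washes, to reveal any carryover of clumps. I am fairly confident of the contrast, though less sure how long coverage will last once cells divide.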